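A stem cell biologist would naturally assume that sorting a heart-valve culture for CD31 and CD144 yields valve lining cells. But blood-vessel cells carry both surface proteins, so they land in the same tube, and their genes get attributed to the valve.

An ocean microbiologist might likewise count DNA fragments matching one gene, phnJ, to estimate how many microbes have a pathway. The count can far exceed that of an essential partner gene, probably because fragments with other functions also match. The mechanisms differ, but each identifier admits strangers.

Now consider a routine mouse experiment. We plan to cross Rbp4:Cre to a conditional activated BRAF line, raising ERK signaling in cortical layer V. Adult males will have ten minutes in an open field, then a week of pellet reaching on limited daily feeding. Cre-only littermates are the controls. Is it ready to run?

Ask what decides which cells get changed. It is one gene's promoter, and genes are commonly reused across organs. The driver is our sorting gate, and layer V will get the blame for whatever else passes through. Here that includes liver. And unlike a sequence count, a sick mouse can't be fixed by reanalysis.

We know that Rbp4:Cre recombines in liver, and that with activated MEK1 it gives mice with enlarged livers that can die under mild food restriction. BRAF lies just upstream, so suspect the same, though it needs checking. Before starting, test the liver for recombination and compare liver-to-body weight ratios with littermates. Replace rationing with a pilot of 2–4 hours without chow, shortest first, before a daily 5-minute session, watching body condition throughout. If the mutants cover less ground, report that the cause may be systemic.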